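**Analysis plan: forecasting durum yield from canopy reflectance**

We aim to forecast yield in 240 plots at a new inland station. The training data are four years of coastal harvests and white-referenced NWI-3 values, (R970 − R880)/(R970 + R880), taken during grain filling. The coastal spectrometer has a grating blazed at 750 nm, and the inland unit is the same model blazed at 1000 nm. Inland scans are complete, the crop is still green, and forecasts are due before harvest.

**Rationale.** Inland values will be converted to the coastal scale before prediction. Different gratings can leave an index offset after white referencing, which would bias every forecast by that offset times the yield slope. Cross-validation on coastal data would never reveal it. The offset is poorly documented, so we will estimate it directly.

**Overlap.** Both units will record the same irrigated and dry plots at the same moment, spanning the index range of both datasets. They will share one panel, height, field of view and smoothing setting.

**Conversion.** We will examine coastal-minus-inland differences against pair means. A steady difference will be averaged and added to inland values, while a trend will call for Deming regression. Separate plots from a second day must give corrected differences centered on zero.

**Forecasts.** The coastal yield regression will then be applied, with calibration uncertainty included in the prediction intervals. Its suitability for the inland environment will be checked at harvest.

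**Fallback.** Without the overlap, we will issue only plot rankings within each inland session.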